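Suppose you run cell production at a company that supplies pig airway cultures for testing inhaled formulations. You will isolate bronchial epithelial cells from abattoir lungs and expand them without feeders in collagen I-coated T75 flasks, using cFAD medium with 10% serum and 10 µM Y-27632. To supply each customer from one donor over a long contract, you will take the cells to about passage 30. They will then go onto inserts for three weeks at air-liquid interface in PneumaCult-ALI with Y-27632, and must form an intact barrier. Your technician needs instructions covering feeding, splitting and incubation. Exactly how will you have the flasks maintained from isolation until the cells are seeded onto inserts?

Flasks that keep growing to passage 30 will look like success, but the same appearance could come from healthy basal cells, from fibroblasts, or from epithelial cells that still divide and can no longer build a barrier. The instructions need to favour the first, because the difference may only emerge months later on inserts.

Fibroblasts are plausible in 10% serum, although cFAD with Y-27632 strongly supports epithelial growth, and spindle cells would be visible at routine splits. Abattoir microbes mostly threaten the first passages and are handled by ordinary antimicrobial cover. Crowding encourages squamous differentiation, but subconfluent splitting deals with that.

Gradual loss of differentiation capacity is not excluded by anything in the plan. Y-27632 sustains proliferation without guaranteeing function, and thirty passages represent roughly seventy doublings. A standard incubator would expose these feeder-free cells to about 18% oxygen throughout, allowing oxidative stress and selection to accumulate. Airway surfaces do meet air, which argues for ambient culture, but basal cells normally divide rarely and sit beneath other cells. Low oxygen tends to hold them undifferentiated and limit damage. Its main drawback, suppressed ciliation, matters during differentiation, so I would confine it to the flasks. I am only moderately sure of the benefit, but lost capacity could not be restored at the end.

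Keep the collagen-coated flasks humidified at 37 °C in 5% CO2 and 2% oxygen from isolation, against the risk of late-passage barrier failure. Feed 15 mL cFAD with 10 µM Y-27632 on Mondays, Wednesdays and Fridays, including penicillin, streptomycin and amphotericin for the first two passages. Trypsinise at 70–80% confluence and split 1:5 into freshly coated flasks. Move cells to ambient oxygen only when seeding inserts.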